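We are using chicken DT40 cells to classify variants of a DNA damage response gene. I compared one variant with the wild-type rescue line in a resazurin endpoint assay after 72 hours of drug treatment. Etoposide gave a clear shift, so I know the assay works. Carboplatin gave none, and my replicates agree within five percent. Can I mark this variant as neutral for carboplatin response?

Your positive control is etoposide, which validates the timing for etoposide alone. Carboplatin acts slowly, and doomed cells may still reduce resazurin at 72 hours, concealing sizeable resistance however well replicates agree. Before assigning "neutral," compare 72 with 120 hours of exposure in three independent runs. DT40 cells divide quickly, so start dilute enough to sustain untreated growth, and extend the doses downward. Report the variant-to-wild-type IC50 ratio at both times. Masking in your system is only an inference, which this comparison will test.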